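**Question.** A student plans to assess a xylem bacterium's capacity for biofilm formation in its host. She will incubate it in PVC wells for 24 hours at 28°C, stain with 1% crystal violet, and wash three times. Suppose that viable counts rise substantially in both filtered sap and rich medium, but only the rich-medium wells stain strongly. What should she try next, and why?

**Model answer.** It is tempting to say that the cells starve in sap, but the rising counts show that they grow there. The important feature is that only half of the environment has been rebuilt: the fluid comes from the host, while the solid does not. A community that lives on a surface needs both nourishment and anchorage, and a test that provides just the first can give a false negative.

In this case sap provides the nourishment, and PVC is expected to provide the anchorage normally offered by a xylem vessel. Bare PVC or glass can yield little biofilm in sap from a bacterium that forms plenty in rich medium, probably because the cellulose-rich wall is missing. She therefore risks underestimating its capacity in the host.

She should change the surface before adding cells or time. Carboxymethyl cellulose anchored by dopamine can increase coverage on glass roughly sixfold in sap. The evidence is slight, and wettability or dopamine, rather than cellulose, could explain the benefit.

Because coated PVC is untested, she should move to glass-bottomed wells. She should apply the conjugate at 0, 5, 10 and 20 mg/mL, with 20 µL of 1 M NaOH per mL, overnight at 37°C, and rinse three times. Each surface needs testing in both media, with cell-free blanks because the negatively charged coating may bind the positively charged dye. She should image at least ten fields per condition, repeat with independent cultures, and choose the coating that best separates cultures from blanks.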